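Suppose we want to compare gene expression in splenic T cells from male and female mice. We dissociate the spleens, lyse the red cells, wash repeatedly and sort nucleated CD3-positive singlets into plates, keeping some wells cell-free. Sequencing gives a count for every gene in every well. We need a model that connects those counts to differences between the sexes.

Most people would normalise by total counts and compare directly, assuming one cell per well. However, spleen is rich in red cells, and anucleate survivors can accompany T cells through the gate.

Let the T cell contribute L transcripts and its passengers G, mostly globin. A T-cell gene with x transcripts receives the read share x/(L + G), shrinking by L/(L + G). Passengers come whole, so G can form tiers, although maturity also affects it. On a log scale the shrinkage is additive, which motivates a covariate.

To obtain it, average log(normalised counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Separate the histogram's peaks at their troughs, or otherwise retain the continuous value. Uniform globin extending to cell-free wells instead suggests ambient RNA.

Fit sex plus tier with animals as replicates, keeping clear T cells with adequate non-globin depth. Deleting positives could remove a large minority, though the splenic frequency needs measuring. Lastly, cross-check tiers against animal, plate, sex and cluster, and confirm effects where globin is absent.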